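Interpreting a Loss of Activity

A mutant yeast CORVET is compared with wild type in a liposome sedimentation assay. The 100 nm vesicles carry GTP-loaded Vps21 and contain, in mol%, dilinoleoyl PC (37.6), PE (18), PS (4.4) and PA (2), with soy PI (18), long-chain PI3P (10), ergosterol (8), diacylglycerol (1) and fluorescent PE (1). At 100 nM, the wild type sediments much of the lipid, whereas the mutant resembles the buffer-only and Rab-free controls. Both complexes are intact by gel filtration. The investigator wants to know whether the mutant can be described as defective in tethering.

The straightforward reading is correct, and the mutant is defective under these conditions.

Weak CORVET activity can mislead when the vesicles follow a recipe intended for HOPS. Such recipes supply only 1–2 mol% PI3P, while efficient tethering by yeast CORVET takes about 10. Active complex can also appear inert on palmitoyl-oleoyl membranes or a bare dilinoleoyl PC/PE mixture, despite high PI3P. Here, however, the vesicles already carry 10 mol% PI3P within the complete dilinoleoyl vacuole-mimic background. Wild-type CORVET also tethers them, which directly establishes their suitability. No reformulation is called for.

Analysis proceeds in the ordinary way. For every tube, the tethered fraction is calculated as 1 − (supernatant fluorescence after centrifugation / fluorescence beforehand). Replicate values for the two complexes are presented beside both controls, and an independent preparation of the mutant guards against a purification accident. The report should state the lipid composition, Rab density and protein concentration. Its conclusion should be confined to tethering, since sedimentation does not establish what the mutation does to fusion.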